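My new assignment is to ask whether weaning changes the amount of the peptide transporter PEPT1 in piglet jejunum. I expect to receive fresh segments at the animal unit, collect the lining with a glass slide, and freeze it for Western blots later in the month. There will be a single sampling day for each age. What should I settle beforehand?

The collection method comes first, because I can't redo it. With mouse LAT4, another intestinal transporter, scraped mucosa can be too degraded to blot, while washed villi freed with cold EDTA give measurable bands. That isn't a matched comparison proving that the slide does the damage. For a different protein in pigs, it gives me a reason to check both preparations.

I'll get a spare jejunum and divide it three ways. One portion will be scraped directly, and another after washes containing inhibitors. The third I'll cut up, wash three times in calcium- and magnesium-free PBS, rotate for 30 minutes with 2 mM EDTA, and invert in fresh PBS to free the villi. That work stays at 0–4°C, with protease and phosphatase inhibitors at collection and lysis.

Then I'll lyse and blot all three identically, looking for a quantifiable full-length PEPT1 band. Scraping earns its place only by preserving that band as well as villi do. I'll book this check before the first sampling day and pack for villus isolation in the meantime.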